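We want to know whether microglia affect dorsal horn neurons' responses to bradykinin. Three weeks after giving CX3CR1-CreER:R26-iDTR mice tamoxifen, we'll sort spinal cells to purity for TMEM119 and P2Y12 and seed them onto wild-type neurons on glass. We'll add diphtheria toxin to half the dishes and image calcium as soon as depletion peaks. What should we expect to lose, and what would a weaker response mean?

Killing by one marker invites mistaken attribution whenever another population shares it. Water testing has a comparable problem, in which unrelated bacteria turn Legiolert wells brown and are counted as Legionella.

In the intact mouse, your system kills dorsal root ganglion macrophages even after the three-week wait. That is why pain tests are held until day 3, when those cells have repopulated, and backed by staining of cord, ganglia and skin.

The confusion needs a second susceptible population, though, and your dishes have none. The only cells bearing the receptor were identified as microglia by independent markers, and wild-type mouse cells resist ordinary ablation doses.

Expect to lose microglia alone. I can't predict whether the neurons will respond less, but a reduction would point to microglial loss in these cultures. Go ahead and image at peak depletion.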